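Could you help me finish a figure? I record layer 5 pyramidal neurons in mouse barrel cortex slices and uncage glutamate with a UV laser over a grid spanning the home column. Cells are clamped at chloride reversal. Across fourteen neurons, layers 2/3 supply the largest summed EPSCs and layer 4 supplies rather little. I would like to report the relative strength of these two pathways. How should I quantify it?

Each EPSC in your maps requires a presynaptic cell to spike after the flash. That flash also excites parvalbumin (PV) interneurons, which fire first and apparently keep some excitatory neighbors silent. Your clamp cannot recover those missing spikes. The loss varies by layer, so it can distort your comparison, and GABA-A blockers would cause epileptiform activity.

Remap with PV cells briefly silenced. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead, and confirm that expression covers the grid. Shine full-field 593 nm light from 7 ms before until 60 ms after each flash, bright enough to abolish evoked spikes in cell-attached recordings from labeled PV cells.

Map every neuron with and without yellow light. Sum EPSC amplitudes with onsets at 3–25 ms, then subtract spontaneous rate × mean amplitude × 22 ms. Compare pathways using the silenced maps, and report each layer's silenced-to-control ratio.

Expect roughly half again as much input, although the evidence is thin, so rely on your own ratios. Some inhibition remains, making these maps lower bounds.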